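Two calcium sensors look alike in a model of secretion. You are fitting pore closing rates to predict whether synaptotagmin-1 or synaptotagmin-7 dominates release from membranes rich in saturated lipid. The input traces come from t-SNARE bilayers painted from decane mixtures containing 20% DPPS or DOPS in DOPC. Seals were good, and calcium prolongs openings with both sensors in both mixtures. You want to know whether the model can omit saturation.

The DPPS was supplied in decane, where it hardly dissolves. Those membranes may contain little of it despite sealing well, and DOPS rates cannot stand in for saturated chains. Rerecord both compositions before simplifying the model. Add 1 µL of t-SNARE liposomes to 5 µL of 30 mM lipids in water, then dry over the aperture under vacuum for an hour. Fill trans, push the plug out, fill cis, and reseal using a brush wetted with pure decane. Evidence of incorporation is indirect, so check that DPPS abolishes synaptotagmin-1's calcium response while synaptotagmin-7 still responds, and then refit.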